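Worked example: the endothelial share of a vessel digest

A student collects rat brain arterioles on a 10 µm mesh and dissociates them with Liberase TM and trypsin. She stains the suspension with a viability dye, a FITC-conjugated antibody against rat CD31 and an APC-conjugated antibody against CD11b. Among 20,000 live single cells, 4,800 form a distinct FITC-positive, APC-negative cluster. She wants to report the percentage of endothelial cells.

The usual approach is to count cells carrying an endothelial label and divide by all live single cells. Its weakness is that it trusts the label to bind the intended cells. That trust can fail when Griffonia simplicifolia lectin, a common endothelial marker in mouse brain, is applied to rat arteriole digests of this kind. There it can stain smooth muscle and leave endothelium negative. Reports are mixed, so anyone using the lectin should check it against CD31 in the same tube.

This student's FITC signal, however, comes from an antibody to CD31. Her panel contains no lectin, so the problem does not arise. CD31 is the appropriate endothelial marker for this preparation, and the CD11b channel already excludes microglia and perivascular macrophages.

She therefore proceeds normally, setting gates with her routine compensation and background controls. The calculation is 100 × 4,800 ÷ 20,000, which gives 24%. She reports that endothelial cells, defined as CD31-positive and CD11b-negative, make up 24% of the live single cells recovered.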